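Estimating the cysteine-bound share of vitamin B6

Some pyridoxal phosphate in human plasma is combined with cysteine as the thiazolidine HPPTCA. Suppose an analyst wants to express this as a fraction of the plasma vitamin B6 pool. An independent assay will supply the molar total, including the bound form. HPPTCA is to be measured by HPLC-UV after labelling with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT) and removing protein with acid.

The estimate depends heavily on when the extract is injected. Acid does not stop the HPPTCA peak from developing: it increases for about five hours at room temperature and is stable for at least 48 hours thereafter. The separate cysteine peak stays nearly constant. A promptly injected sample, read against fully reacted calibrators, therefore understates the bound share.

Prepare samples and calibrators alike, at room temperature. To 50 µL plasma, add 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. At 15 minutes, add 10 µL of 0.1 M CMQT, and at 20 minutes, add 10 µL of 3 M perchloric acid. Let the whole mixture stand for five hours, then centrifuge for ten minutes at 4 °C.

Separate the supernatant on C18 using 0.1 M trichloroacetic acid (pH 1.7) and an acetonitrile gradient, monitoring 355 nm. Read the molar HPPTCA concentration from the calibration line and divide it by total vitamin B6 to obtain the fraction.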